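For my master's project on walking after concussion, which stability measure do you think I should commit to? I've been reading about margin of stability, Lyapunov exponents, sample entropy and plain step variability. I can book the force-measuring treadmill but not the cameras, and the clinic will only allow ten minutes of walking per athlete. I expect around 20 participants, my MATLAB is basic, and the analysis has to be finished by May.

I'd commit to step variability, with step width standard deviation as the primary outcome and stride time variability as the secondary. Both come from the treadmill's centre of pressure (COP), need only basic MATLAB and suit short trials.

- Spend four minutes on familiarisation, then three each on normal walking and walking with serial sevens, in counterbalanced order. Concussion deficits often show more clearly under distraction.
- Hold each athlete's comfortable speed constant, keep hands off the rails and record counting accuracy.
- Low-pass filter at about 10 to 20 Hz, and take width as the sideways COP difference between successive mid-stances.
- Analyse the same number of steps for everyone, around 250 per condition.

Margin of stability is the better choice if you get cameras, since estimating centre of mass from forces takes extra validation. Lyapunov exponents are sensitive to settings and trial length, so they suit longer walks. Sample entropy is the easiest exploratory addition if you finish early.

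Twenty people will only reveal large group differences, so make the within-person cost of counting your main comparison. You'll need uninjured, speed-matched controls to attribute that cost to concussion.

Before recruiting, record yourself and run the whole analysis, plotting detected steps over the raw signal. A few missed steps can badly inflate a standard deviation.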